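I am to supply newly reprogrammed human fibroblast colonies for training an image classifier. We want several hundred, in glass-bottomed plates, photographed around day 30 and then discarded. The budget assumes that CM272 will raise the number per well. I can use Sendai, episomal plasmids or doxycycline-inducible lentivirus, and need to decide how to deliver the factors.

The drug and the vector will share a cell, so I can't choose them separately. A treatment that puts cells on antiviral alert may shut down any delivery system that lives by replicating RNA. CM272 switches on interferon response genes, and Sendai is just such a system. That probably explains why treatment after Sendai transduction can abolish colonies altogether. I could spend a month and have only fibroblasts to photograph, however many plates I seeded.

So keeping CM272 means giving up Sendai. The drug helps with plasmids, and gives about three times the colonies with lentivirus while leaving transgene expression unchanged. Integration doesn't matter in cells bound for the bin, so I'll take lentivirus. I'll start with 200 nM for the 48 hours immediately before doxycycline, leave no gap, and keep vehicle wells to measure the gain.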